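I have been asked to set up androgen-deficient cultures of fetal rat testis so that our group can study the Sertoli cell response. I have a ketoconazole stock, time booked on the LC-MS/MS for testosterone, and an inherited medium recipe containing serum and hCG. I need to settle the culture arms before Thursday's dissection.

My first change is to take hCG out of the base medium. Stimulated Leydig cells might compensate for a partial enzyme block, so my treated tissue might never become deficient. I will run vehicle and ketoconazole without gonadotropin, plus a separate hCG arm to show responsiveness. Using each explant's pooled medium, I will calculate suppression as 100 × (1 − treated/matched vehicle mean).

The evidence for masking in human tissue is thin and mixed, and rats may differ. I will therefore pilot ketoconazole doses with and without hCG, checking that unstimulated testosterone stays measurable.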